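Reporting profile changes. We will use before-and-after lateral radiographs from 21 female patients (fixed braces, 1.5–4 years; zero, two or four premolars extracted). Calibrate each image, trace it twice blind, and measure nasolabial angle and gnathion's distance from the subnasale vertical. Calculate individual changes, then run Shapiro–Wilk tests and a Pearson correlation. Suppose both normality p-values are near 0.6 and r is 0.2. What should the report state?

With 21 patients, one unusual case could move r by roughly 0.1–0.2, so it is fair to ask whether a single point drives the result. However, significance requires a magnitude of about 0.43, and removing a point that inflated r would only weaken an already inconclusive association. Normality p-values near 0.6 also argue against a gross outlier in either variable, and a scatterplot will show any unusual pairing.

Tracing error could instead conceal a relationship. Errors of roughly two degrees and under a millimetre compare with likely spreads in change of several degrees and a few millimetres. Reducing a true correlation of 0.6 to 0.2 would require about two-thirds of the variance in both measures to be noise, which is unlikely with calibrated duplicate tracings.

The report should state that neither change showed evidence of non-normality and that no statistically significant linear association was detected between changes in nasolabial angle and gnathion position (r = 0.20, n = 21, p about 0.38, 95% interval roughly −0.25 to 0.58). The estimate is weak, representing about 4% shared variance, but does not exclude a moderate positive relationship. It describes this pooled group across extraction patterns and treatment durations.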